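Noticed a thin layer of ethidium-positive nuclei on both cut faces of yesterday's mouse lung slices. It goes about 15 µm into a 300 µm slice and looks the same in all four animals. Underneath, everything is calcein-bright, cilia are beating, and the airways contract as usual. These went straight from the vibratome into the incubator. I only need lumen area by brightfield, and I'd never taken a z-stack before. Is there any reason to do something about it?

No, that's the normal cutting injury. The blade damages the cells it passes through, and 15 µm is only a cell layer or two. A thin, even band on both faces in every animal, with live tissue underneath, is what a good slice looks like. It was almost certainly in your earlier slices too, and the z-stack has simply made it visible.

It won't interfere with brightfield lumen area, and normal contraction and beating cilia already show that the airways are working. Keep your cutting settings and carry on with the measurements.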